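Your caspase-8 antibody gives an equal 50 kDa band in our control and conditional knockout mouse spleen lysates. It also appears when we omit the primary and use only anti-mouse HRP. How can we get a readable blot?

That band is almost certainly endogenous mouse IgG heavy chain. Spleen contains plenty of it, your anti-mouse secondary detects it directly, and it runs close enough to mask full-length caspase-8 at about 55 kDa.

The simplest fix is a light-chain-specific anti-mouse HRP, starting at about 1:10,000. This moves the immunoglobulin signal to 25 kDa and leaves the caspase-8 region clear. Use a fresh membrane, as stripping can leave old signal behind.

There are good alternatives, depending on what you need:

- A rabbit primary validated for mouse caspase-8, with an anti-rabbit secondary cross-adsorbed against mouse IgG, is better if you also want cleavage fragments such as p18.
- A secondary that recognises only native IgG, such as TrueBlot, works if your samples are fully reduced and boiled.
- If you must use your current reagents, clear the lysate with protein G beads for an hour at 4 °C before adding sample buffer, although some IgG may remain.

Load 20 to 30 µg on a 10% gel, include a known positive lysate and repeat the secondary-only control. Check that the primary recognises mouse caspase-8, since several are human-specific.

Even on a clean blot, whole spleen can hide a conditional knockout because untargeted cells still make the protein. Purifying and washing the Cre-expressing population solves that and removes much of the IgG too.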